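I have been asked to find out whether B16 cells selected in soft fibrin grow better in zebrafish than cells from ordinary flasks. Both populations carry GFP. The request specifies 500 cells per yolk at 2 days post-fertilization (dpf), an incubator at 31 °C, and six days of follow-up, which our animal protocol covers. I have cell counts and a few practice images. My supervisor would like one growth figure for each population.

My first thought is to compare them on day 6, but that could miss the growth entirely. In this model, flask cells can reach about 1.7 times their starting burden by day 3, and fibrin-selected cells about 2.5 times. Both can then collapse between 5 and 6 dpf. A late image would mostly show me what survived.

I cannot count on that shape, either. Labs get different results, and cells that grow well elsewhere may stall or dwindle in yolk. I need to see my own curves.

1. I will pilot both populations in the yolk and the perivitelline space, all at 31 °C.
2. I will image each larva daily from injection onward, recording both its age and the days since injection.
3. My burden, B, will be projected area times mean fluorescence, summed over primary and secondary sites. After confirming that B is proportional to injected cell number for each population, I will plot 100 × B(t)/B(0).
4. If the pilot shows a peak, I will lock in that day for the main run. My supervisor will then get two figures, B(peak)/B(0) for net growth and B(final)/B(peak) for persistence. Without a peak, I will give B(final)/B(0).
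5. If burden falls, I will compare vehicle with a dexamethasone dose that the pilot larvae tolerate. It should prevent the usual B16 collapse. If it does not, I will check drug activity, fish health, and GFP loss.
6. I will count distant foci separately, since spread can continue as burden shrinks. If vessel exit becomes a question, I will inject pericardially and divide extravasated area by total tumor area in the tail at 12 hours, before much division.

A rescue would point toward host immunity. I must not call it T-cell rejection, because dexamethasone acts broadly and adaptive immunity takes weeks to mature.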